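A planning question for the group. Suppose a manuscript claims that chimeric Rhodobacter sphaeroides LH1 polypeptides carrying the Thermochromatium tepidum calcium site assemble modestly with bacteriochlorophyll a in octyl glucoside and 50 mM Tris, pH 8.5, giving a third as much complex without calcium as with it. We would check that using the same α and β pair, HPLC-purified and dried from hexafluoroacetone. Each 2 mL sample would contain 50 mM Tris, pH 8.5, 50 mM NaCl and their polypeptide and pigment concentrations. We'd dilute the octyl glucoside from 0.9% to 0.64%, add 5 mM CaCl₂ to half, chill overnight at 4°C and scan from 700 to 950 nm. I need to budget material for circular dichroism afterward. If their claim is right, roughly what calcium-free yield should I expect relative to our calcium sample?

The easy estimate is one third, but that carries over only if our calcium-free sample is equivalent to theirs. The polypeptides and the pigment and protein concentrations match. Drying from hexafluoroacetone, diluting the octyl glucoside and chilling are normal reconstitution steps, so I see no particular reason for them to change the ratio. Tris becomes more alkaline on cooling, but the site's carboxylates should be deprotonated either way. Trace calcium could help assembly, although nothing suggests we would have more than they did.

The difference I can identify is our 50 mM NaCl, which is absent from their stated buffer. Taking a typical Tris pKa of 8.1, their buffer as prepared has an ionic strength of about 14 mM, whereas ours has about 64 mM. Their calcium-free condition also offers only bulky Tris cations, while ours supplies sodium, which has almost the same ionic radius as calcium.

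Similar size does not make sodium a substitute, however, since it has half the charge, and the salt acts on every other charged group in the mixture as well. What I can conclude is that we would be testing an already weak assembly under a substantially different condition. Any disagreement with the manuscript could then be our own doing, which is reason enough to match their buffer.

I could not calculate whether the salted sample would gain or lose. It is an empirical property of this particular chimera, still unexplained, that an ionic strength of roughly 60 mM abolishes detectable assembly without calcium and reduces it with calcium. So at our 64 mM I expect little or no calcium-free LH1, well under a third of the calcium sample, and that result would not refute their claim.

I would make the 2 mL samples in 50 mM Tris at pH 8.5 with no NaCl, adding 5 mM CaCl₂ to half as planned. One extra calcium-free tube with 50 mM NaCl would reveal the suppression cheaply. If they are right, the unsalted pair should give about one to three, so I would reserve three parts of calcium-free material for each part with calcium for circular dichroism.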